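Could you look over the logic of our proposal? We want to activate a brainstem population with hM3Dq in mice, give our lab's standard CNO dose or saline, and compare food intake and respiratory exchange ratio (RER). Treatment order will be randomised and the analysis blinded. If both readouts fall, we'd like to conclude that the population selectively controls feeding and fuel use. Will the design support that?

It won't establish selectivity as it stands, because a generally suppressed animal could give you the same result. In male mice with hM3Dq in BDNF neurons of the medial solitary tract nucleus, CNO near 1 mg/kg lowers energy expenditure and temperature, while 0.03 mg/kg reduces intake and RER without detectable suppression. Activating brainstem GFRAL neurons with 3 mg/kg also briefly lowers expenditure and temperature. Treat this as a risk to check in your population.

Add those two measurements, concentrating on the first few hours, and replace the single dose with saline plus 0.03, 0.1, 0.3 and 1 mg/kg intraperitoneally. Include your standard dose if it differs. Matching injections in receptor-negative littermates will help distinguish drug effects from neuronal ones.

Effects that remain when expenditure and temperature are normal do not require suppression, though lower RER may simply reflect less eating. Effects that appear only with suppression should be reported with it. Keep your standard dose if both measures stay normal throughout, and otherwise build the claim on an effective dose that spares them.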